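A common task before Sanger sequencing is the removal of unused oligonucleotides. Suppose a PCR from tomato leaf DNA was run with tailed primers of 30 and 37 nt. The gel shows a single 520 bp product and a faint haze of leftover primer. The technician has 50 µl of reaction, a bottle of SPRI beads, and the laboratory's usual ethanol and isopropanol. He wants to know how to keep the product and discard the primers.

Bead recovery becomes troublesome when the wanted molecule is a single strand of roughly 20 to 70 nt, whose binding depends sharply on length and added isopropanol. Here the wanted molecule is a 520 bp duplex, which binds readily with the PEG and salt in the suspension alone. The standard cleanup is therefore right. Add 90 µl of beads, the usual 1.8 volumes, allow binding, and collect them on a magnet. Wash twice with 80% ethanol, dry briefly and elute. The primers leave with the supernatant, as intended.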